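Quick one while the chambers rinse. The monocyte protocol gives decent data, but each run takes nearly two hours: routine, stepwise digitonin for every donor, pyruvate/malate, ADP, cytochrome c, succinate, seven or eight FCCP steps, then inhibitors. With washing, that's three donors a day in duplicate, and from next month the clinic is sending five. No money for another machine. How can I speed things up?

Drop the duplicates and run a different donor in each chamber. Five donors then fit into your existing three runs, with one chamber spare for a rotating duplicate. First check that your existing duplicates agree well relative to the differences between donors, and balance study groups across chambers.

Next, replace the digitonin titration with one dose chosen from your past traces, keeping cell concentration fixed and rechecking with each new stock. Start FCCP at about two thirds of the usual optimum and finish in two or three small steps. Together, these should save roughly 20 to 30 minutes per run.

Keep cytochrome c, which checks outer membrane integrity, and keep the full washes. Before next month, compare both protocols side by side on a few healthy donors. In mixed mononuclear cells, and possibly purified monocytes, the digitonin dose giving peak flux depresses uncoupled respiration, so try lower doses too. Choose one where the ADP-stimulated rate after succinate and the FCCP rate are both high and about equal.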